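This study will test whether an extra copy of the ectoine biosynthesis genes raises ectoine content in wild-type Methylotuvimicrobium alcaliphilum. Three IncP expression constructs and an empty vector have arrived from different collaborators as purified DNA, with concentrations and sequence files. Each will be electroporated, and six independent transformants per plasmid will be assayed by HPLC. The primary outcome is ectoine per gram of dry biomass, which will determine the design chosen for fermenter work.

All four plasmids will be remade in the Dam⁺ Dcm⁺ host TOP10 before any electroporation. Their present hosts are undocumented, and DNA from E. coli lacking Dcm, alone or together with Dam, can fail to transform this species. Using the tubes as received could therefore eliminate the best ectoine design simply because of where it was propagated.

Each of three sessions will include a known replicating vector from TOP10 and a no-DNA control. Efficiency will be reported as colonies / (micrograms of DNA × fraction plated). Because support for the host choice is limited, we will establish that yields are adequate in our strain before scheduling HPLC.

Only PCR-confirmed clones will enter the comparison of mean ectoine content against the empty vector. A construct yielding no clones will be recorded as untested for production.

If all IncP plasmids establish poorly, we will try a recipient cured of its native plasmid for every group. That plasmid may also impede vectors introduced by conjugation, although the value of curing for electroporation remains an inference.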